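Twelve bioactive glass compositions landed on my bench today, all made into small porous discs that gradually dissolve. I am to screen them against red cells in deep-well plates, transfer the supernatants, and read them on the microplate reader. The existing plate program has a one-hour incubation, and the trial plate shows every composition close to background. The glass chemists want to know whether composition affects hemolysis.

Run two plates, stopping one at 1 hour and the other at 24 hours, and rank the glasses on the second. That is my plan because these discs keep releasing ions. A uniformly pale early plate may simply have been read before the compositions began to differ.

Both plates need triplicate wells with equal glass mass, volume and buffer. Each must carry its own saline wells, water-lysis wells and cell-free disc wells, as today's controls cannot account for tomorrow's aged cells and debris.

I'll seal them, keep them at 37 °C, spin, transfer, and spin again before reading. My signal is 541 nm minus 700 nm, with the disc blank deducted. Percent lysis is 100 × (test − saline)/(water − saline), always within one plate.

Spare wells will cover pH and a day-long incubation of discs with dilute lysate, to catch hemoglobin loss. Pink saline wells mean repeating with fresher cells.

The evidence is too narrow to predict whether these glasses will separate. The chemists will get both readings, with a note that sealed wells are probably harsher than tissue.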